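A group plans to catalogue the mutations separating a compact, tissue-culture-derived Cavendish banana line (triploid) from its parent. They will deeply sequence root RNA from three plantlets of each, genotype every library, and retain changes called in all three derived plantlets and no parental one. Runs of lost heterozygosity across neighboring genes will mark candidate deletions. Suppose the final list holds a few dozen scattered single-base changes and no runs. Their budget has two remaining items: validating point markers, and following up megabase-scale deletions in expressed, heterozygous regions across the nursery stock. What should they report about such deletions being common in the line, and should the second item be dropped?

Could RNA simply miss the relevant regions? It misses silent genes, but the follow-up concerns expressed, heterozygous regions. Deep sequencing should cover many sites across a megabase of those. Allele-specific silencing could mimic a deletion, but false runs aren't the problem here.

Why should a deletion erase heterozygosity? In a uniform diploid, losing one copy leaves one allele at every site. Cavendish has three copies, so two remain. Take a site with alleles A, A and G. Losing the G copy makes it homozygous. Losing either A copy leaves it heterozygous, and an ordinary genotype call doesn't change.

Would some sites still reveal the loss? Yes, if the deleted copy carried alleles of its own. Those sites would be mixed among others that stay heterozygous, breaking up a run. They should still cluster, so a short, scattered list counts somewhat against that case. But where two copies are nearly identical, losing either could leave almost no changed calls across megabases.

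Is each plantlet genetically uniform? I can't assume so. Banana shoots multiplied in culture come from multicellular meristems and can stay chimeric. Cells without the deletion would supply the missing allele. One heterozygous call in one derived plantlet then removes the site from the list. A widespread deletion could fail that filter.

What would show it? Allele fractions should shift from about one third or two thirds toward one half, zero or one. Average expression across the block should also fall, by up to roughly a third. The existing reads hold both signals.

I am confident this list can't exclude common large deletions, though it doesn't show they exist. They should report the question as unresolved and keep the second item. First they should compare allele fractions and expression along each chromosome, plantlet by plantlet, against the parent. Then they should test candidate blocks by DNA copy number across the nursery stock.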